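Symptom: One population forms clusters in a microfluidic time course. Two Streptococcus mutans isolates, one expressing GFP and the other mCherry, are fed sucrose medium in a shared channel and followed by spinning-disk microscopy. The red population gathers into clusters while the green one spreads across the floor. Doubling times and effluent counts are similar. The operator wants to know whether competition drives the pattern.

Action: Build each isolate with each reporter, and image all four strains in separate channels beside both unlabeled parents. An mCherry construct can cluster one isolate yet spare another, and similar growth does not exclude this. Evidence for the effect is sparse, so check under your own flow conditions.

Run at least three independent experiments, taking stacks at five or more positions per channel. Use a shared, spectrally separate counterstain at the endpoint and fluorescent dextran for glucan. Compare lawn or cluster form, coverage, cluster size and thickness. Discard strains of either color that consistently differ from their parent beyond replicate scatter.

If only the current red strain fails, reverse the colors and exclude the earlier movies. If all pass, film both assignments and confirm that clustering stays with the isolate. If no usable pair remains, replace the reporter or vector.

Then test competition by running the accepted strains alone and 1:1 at equal total inoculum. Assess height, volume per area and overlap, including side views, and compare each strain with its own solo channel.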